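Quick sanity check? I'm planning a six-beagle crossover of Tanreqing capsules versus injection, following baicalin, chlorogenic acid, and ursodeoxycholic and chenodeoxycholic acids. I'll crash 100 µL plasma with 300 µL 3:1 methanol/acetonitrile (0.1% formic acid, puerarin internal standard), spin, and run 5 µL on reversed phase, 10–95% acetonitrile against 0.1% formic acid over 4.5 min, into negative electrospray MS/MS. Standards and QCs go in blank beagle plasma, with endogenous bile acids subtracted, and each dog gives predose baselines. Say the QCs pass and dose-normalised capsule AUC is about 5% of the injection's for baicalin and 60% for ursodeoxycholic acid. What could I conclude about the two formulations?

With a simple crash and a short gradient, leftover phospholipids could suppress ionisation, and puerarin won't track that for the later-eluting bile acids. To distort your ratios, though, suppression would have to differ substantially between capsule and injection samples. Your standards are in beagle plasma, so the shared effect is built into the calibration, and each dog is its own control, so individual differences largely cancel. What remains couldn't plausibly create a twelvefold gap between 5% and 60%. The predose baselines take care of the endogenous bile acid background.

So, assuming the injection is intravenous and kinetics are roughly linear, the capsule's absolute bioavailability is about 5% for baicalin and 60% for ursodeoxycholic acid. That fits a polar, poorly permeable glucuronide and a readily absorbed bile acid. The formulations aren't interchangeable dose for dose: the capsule delivers ursodeoxycholic acid reasonably well but little circulating baicalin, and no single dose adjustment would match both exposures.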